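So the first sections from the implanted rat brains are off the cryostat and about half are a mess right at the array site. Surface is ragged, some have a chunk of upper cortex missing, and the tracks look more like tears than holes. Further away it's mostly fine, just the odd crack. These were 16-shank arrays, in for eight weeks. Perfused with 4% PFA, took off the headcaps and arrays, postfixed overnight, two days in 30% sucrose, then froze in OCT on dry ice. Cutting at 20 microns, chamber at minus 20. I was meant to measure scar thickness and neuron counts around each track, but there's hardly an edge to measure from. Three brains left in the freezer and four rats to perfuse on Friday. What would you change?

Most likely the tissue tore when the arrays came out. By eight weeks, scar and meninges grip the device and can take upper cortex with them. Check the block face: a crater already there implicates removal, whereas an intact face with torn sections implicates cutting.

On Friday, perfuse well and postfix the heads for 24 to 48 hours at 4°C with arrays in place, opening the skull underneath for access. Then clamp the headcap, remove the surrounding bone, cut adherent dura under a stereoscope, and ease the brain off along the shank axis without rocking. Try one before committing the rest.

The distant cracks are probably from freezing. Use 15% then 30% sucrose until the tissue sinks, and freeze trimmed blocks in isopentane at about minus 45°C.

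For the frozen brains, equilibrate for an hour, use a fresh blade, and try 30 to 40 microns at minus 18°C, directly onto charged slides. Tape transfer is the fallback. Missing cortex is beyond rescue, but deeper sections may have usable tracks. Measure GFAP intensity and neuron density in 50 micron bins from track centres, excluding torn areas and matching depth and thickness across animals.

If you kept the arrays, inspect them. Your missing scar may still be attached, meaning the sections underestimate it.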